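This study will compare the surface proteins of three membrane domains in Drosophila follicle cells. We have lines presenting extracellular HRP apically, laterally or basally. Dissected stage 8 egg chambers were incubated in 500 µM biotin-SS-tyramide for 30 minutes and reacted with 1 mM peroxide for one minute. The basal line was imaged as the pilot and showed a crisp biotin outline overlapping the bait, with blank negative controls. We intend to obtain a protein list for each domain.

The only bait imaged so far lies against the basement membrane, where labelling would look correct however far the radicals travelled. At 500 µM, all three baits may chiefly label this matrix while their controls stay blank, yielding three misleadingly similar lists.

Calibration will therefore begin with the apical line. We will lower substrate through 500, 50, 40, 20 and 10 µM, leaving incubation and reaction unchanged, since even 50 µM may be excessive. Full-depth images of bait and biotin will provide the distance between peaks and, per cell, R = (bait-domain intensity − background) / (matrix intensity − background). An acceptable dose must give matching peaks, high R and consistent detection. Loss of distant signal from fixed chambers after 0.05% collagenase for 30 minutes will identify it as matrix labelling.

The series will be repeated for the other domains and any new preparation, although basal overlap alone will not count as validation. Final conditions will be imaged before proteomics. Because the benefit has not been verified by mass spectrometry, selected hits will be checked by staining.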